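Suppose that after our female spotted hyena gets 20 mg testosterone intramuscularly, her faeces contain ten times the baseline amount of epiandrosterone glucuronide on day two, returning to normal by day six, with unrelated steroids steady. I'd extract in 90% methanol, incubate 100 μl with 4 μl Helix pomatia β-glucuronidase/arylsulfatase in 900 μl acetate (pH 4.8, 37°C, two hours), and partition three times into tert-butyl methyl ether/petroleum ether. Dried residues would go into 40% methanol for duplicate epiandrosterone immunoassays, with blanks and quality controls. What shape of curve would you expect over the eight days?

The obvious expectation is a single peak on day two. The enzyme frees epiandrosterone from its glucuronide, the ether recovers it, and the immunoassay follows the amount released.

Could the snail preparation distort that? It is a crude mixture that also frees other conjugated steroids and can convert some through side activities. To create another peak or move this one, though, those steroids would have to vary from day to day, and here they are steady. Every sample gets the same digestion, so they would add a roughly constant background, while losing a similar fraction of epiandrosterone would just scale the curve. The methanol is diluted to about 9% in every tube, which should allow hydrolysis. These effects could reduce the peak's height, but they wouldn't change its timing or plausibly hide a tenfold rise.

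So the straightforward expectation holds. You should see a sharp rise to a day-two maximum, up to roughly ten times baseline depending on background, then a decline to baseline by day six and a flat line through day eight.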